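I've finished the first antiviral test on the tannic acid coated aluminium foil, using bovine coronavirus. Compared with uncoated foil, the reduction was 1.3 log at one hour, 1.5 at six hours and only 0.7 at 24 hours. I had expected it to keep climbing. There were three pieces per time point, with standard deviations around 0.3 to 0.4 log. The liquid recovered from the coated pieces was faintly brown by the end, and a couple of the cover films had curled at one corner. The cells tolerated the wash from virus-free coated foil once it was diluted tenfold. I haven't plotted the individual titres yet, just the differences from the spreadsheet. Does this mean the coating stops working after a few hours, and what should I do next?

Not necessarily. My best bet is that virus on the uncoated foil fell by 24 hours, through natural decay or the metal's own activity, while the coated titres levelled off or reached the detection limit, shrinking the difference. With your scatter, 1.3 and 1.5 log are indistinguishable, and even the drop to 0.7 is borderline.

1. Plot the individual log titres with the time-zero recovery and detection limit, allowing for the tenfold dilution. If the controls fall while the coated values sit at the limit, report the reduction as "at least" that value and use a stronger inoculum.
2. Mark the pieces with curled films, because drying lowers titres and spoils contact. Repeat with flat films in a sealed, humid box, using five pieces at 0, 1, 6 and 24 hours, plus matching polystyrene controls. Some bare metals cut coronavirus recovery during long wet contact, though your foil may not. If it yields far less than polystyrene, report reductions against both, and judge the coating where the two controls agree, at an earlier time or with an uncovered drop left just until dry.
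3. Check for leaching, since the brown colour suggests dissolved, oxidised tannic acid. If the controls held steady and the coated titres stalled well above the limit, the coating may be spent or bound up by medium protein. Compare fresh foil with foil presoaked in medium for 24 hours, using a one-hour challenge. If activity drops, improve the coating's attachment.

Before repeating, spike a little virus into wash from virus-free coated and uncoated foil and compare titres. Healthy cells don't rule out continued inactivation after recovery. If the coated wash lowers the titre, recover into a larger volume of protein-rich medium and titrate immediately.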